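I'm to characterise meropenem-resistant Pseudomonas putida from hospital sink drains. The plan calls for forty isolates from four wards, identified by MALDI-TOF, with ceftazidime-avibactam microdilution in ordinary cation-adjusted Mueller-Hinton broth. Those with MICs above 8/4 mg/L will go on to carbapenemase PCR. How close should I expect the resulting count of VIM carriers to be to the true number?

The PCR will be counting genes, but admission to it depends on performance in broth. A filter like that discards true carriers whenever their enzyme lacks what it needs to perform.

VIM is a metallo-β-lactamase and needs zinc, whereas "cation-adjusted" refers to calcium and magnesium. In P. aeruginosa and Enterobacterales, some isolates with a working enzyme test susceptible, apparently because standard media are low in zinc. For P. putida I can only suspect the same. Still, the filter can only lose carriers, so any error will be an undercount, and I might call a colonised drain clear. I can't borrow a correction factor, since the missed share varies between collections.

A low MIC therefore won't let me exclude this class of enzyme. I'll run PCR for VIM, NDM and IMP on all forty and count the carriers at or below the cutoff. Any such carrier might have a broken gene, so it gets an EDTA-modified carbapenem inactivation test. Only if the enzyme is active will I compare replicate MICs with and without added zinc sulfate, at several levels across 0.07–0.17 mM, with control strains and growth controls.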